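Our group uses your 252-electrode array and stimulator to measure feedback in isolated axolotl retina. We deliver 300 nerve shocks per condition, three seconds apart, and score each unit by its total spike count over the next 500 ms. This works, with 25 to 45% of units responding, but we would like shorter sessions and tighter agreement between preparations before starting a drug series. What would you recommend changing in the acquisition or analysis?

I'd change the scoring first. A 500 ms total lets a burst and a pause cancel, and dilutes brief responses with spontaneous spikes, so you may be spending trials to recover sensitivity lost in the analysis. You can test this on your existing recordings.

- Build histograms with 5 to 10 ms bins, excluding the artifact and direct antidromic spikes. Choose separate early and late windows from the pooled data, then fix them for the drug series.
- Score each window as a rate change from the preshock baseline. Run the same test on sham times to measure your false positive rate.
- Reanalyze the first 50, 100 and 150 shocks, and take the smallest number that reproduces the effect sizes in the remaining trials. If 100 suffices, each condition drops from 15 minutes to five.
- Make effect size your main outcome, because the percentage responding depends heavily on firing rate and trial count. Set a minimum baseline rate of about 1 Hz for scoring suppression.

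For acquisition, measure an antidromic recruitment curve in each preparation and stimulate at about 1.5 times the plateau current, since the same current recruits differently as nerve contact varies. Recheck the volley in every condition, so that a drug effect on conduction isn't mistaken for reduced feedback. Keep temperature, background light and time since dissection consistent, and exclude regions without antidromic spikes, where axons may have been cut.

You could also try a 1.5 second interval in two or three retinas, bracketed by blocks at three seconds. Adopt it only if firing returns to baseline and responses hold steady through the block. Otherwise, keep three seconds and save time on trial number alone.

For the series itself, follow the same units through baseline, drug and washout, with the retina as your replicate and some time-matched vehicle runs. Select responders from a separate baseline block, or regression to the mean will look like a drug effect.

Use the late pause as your main measure of feedback. The early burst can survive gap junction block and may partly reflect a shock-induced change in the cells' own excitability, which a missing antidromic spike doesn't rule out. Check each window in 100 µM meclofenamic acid. If the pause disappears and the burst stays, the drug has acted and coupling alone is unlikely to explain the burst, though the block may be incomplete.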